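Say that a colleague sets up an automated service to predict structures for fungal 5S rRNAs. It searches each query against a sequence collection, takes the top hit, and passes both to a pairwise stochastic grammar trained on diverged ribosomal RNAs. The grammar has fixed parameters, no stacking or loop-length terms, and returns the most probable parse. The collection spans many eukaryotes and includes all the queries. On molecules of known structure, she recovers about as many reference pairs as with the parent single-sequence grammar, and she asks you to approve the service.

The search step needs changing first. Every query is in the collection, so its top hit is an exact copy. When this kind of grammar aligns a 5S rRNA to itself, it predicts about a fifth more base pairs with no net gain in correct ones. Sensitivity, the only thing she measured, stays about level. Positive predictive value (PPV), the share of predicted pairs that are right, drops by roughly 10 percentage points. She should revise the service as follows.

1. Replace the top hit with a homolog of 55–80% identity to the query. This is the change that matters most, and she can expect it to put both sensitivity and PPV about 20 points above the single-sequence grammar. Simply taking the second hit is not enough, since a partner above 90% identity adds little sensitivity at best.

2. Send any query whose only hits are exact copies to the single-sequence grammar.

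3. Rebuild the benchmark with both grammars trained on the same structures, and score the query alone. Add up correct, predicted and reference pairs over all queries. Report sensitivity as correct divided by reference, and separately report PPV as correct divided by predicted. Sensitivity divided by PPV tells her how many pairs are predicted for each reference pair.

4. To see how her own build treats copies, fold the known molecules alone and against themselves, and bootstrap both measures by resampling molecules. A drop confined to PPV shows overcalling. No drop in either means there is no sign of the bias, while a steep drop in sensitivity calls for an inspection of the code.

Approve the service once it selects moderately diverged partners, folds a query alone when only copies are found, and reports both measures.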